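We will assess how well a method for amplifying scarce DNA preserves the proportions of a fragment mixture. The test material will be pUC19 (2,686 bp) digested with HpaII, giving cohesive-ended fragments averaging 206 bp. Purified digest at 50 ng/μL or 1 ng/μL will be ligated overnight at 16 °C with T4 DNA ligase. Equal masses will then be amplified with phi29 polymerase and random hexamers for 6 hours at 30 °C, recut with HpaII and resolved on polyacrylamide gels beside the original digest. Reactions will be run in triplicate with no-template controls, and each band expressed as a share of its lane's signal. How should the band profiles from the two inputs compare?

Equal masses enter amplification, but ligation concentration determines what kinds of molecules they contain. For fragments averaging 206 bp, 50 ng/μL is roughly 370 nM and 1 ng/μL roughly 7 nM. The effective concentration of one end near the other end of the same fragment is roughly tens of nanomolar for lengths of a few hundred base pairs, varying with helical phasing, and falls steeply below about 150 bp because DNA is stiff.

The concentrated digest should therefore form mainly long, mixed concatemers, in which fragments are copied together. In the dilute digest, longer fragments will mostly close on themselves, while the shortest must find partners and often remain in short linear products. Phi29 amplifies circles very efficiently by rolling-circle synthesis but copies short linear DNA poorly. Band representation then depends on circularisation, a large effect that recutting and lane normalisation cannot undo.

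The profiles should differ reproducibly. The 50 ng/μL input should approximately match the original digest. The 1 ng/μL input should be skewed towards readily circularised fragments, roughly 200 to 500 bp, with the shortest bands depleted. Scarce samples should be ligated in a minimal volume, and exonuclease resistance before amplification would check for circles.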